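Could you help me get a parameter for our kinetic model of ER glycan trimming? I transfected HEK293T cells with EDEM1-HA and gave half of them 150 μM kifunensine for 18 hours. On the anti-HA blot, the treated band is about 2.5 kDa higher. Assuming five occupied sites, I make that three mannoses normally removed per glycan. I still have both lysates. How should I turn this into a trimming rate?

Hold off on the rate, because your count assigns the whole shift to sugar. After long kifunensine exposure, EDEM1 can remain slower than its control even without N-glycans. Its signal sequence is cleaved slowly, and a further delay would leave roughly 2–4 kDa attached. Five glycans keeping one to four mannoses each add 0.8–3.2 kDa, so your value fits either explanation.

1. Denature both lysates and digest half of each with PNGase F.
2. Run all four samples on one gel, with the digests adjacent, and confirm that digestion is complete.
3. Subtract the gap between the digested bands from the gap between the undigested bands.
4. Divide that difference by 0.81 kDa, which is five times 162 Da, to estimate mannoses per glycan.

Treat the answer as rough, since gels give apparent masses. A rate will also need a time course, with digests at each point.

The evidence for a surviving gap is qualitative and limited to overexpressed EDEM1 under long, high-dose treatment. If you find one, keep it out of the trimming parameter and describe delayed cleavage as a hypothesis.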